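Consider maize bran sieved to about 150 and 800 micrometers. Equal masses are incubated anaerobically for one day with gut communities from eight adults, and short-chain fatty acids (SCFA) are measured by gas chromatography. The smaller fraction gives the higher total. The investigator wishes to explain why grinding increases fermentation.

Better nutrient access may be only part of the answer. Non-nutritive particles can themselves increase SCFA modestly, with fine exceeding coarse, even after a day in 5% glucose. Therefore, culture the same communities with inert beads of both diameters, at several masses spanning 0 to 500 mg per 2 mL. Supply equal fermentable sugar throughout this series, since starvation would conceal the response. If SCFA climbs with bead mass and falls with diameter, nutrient access probably deserves less than full credit. Laboratories disagree about this effect, so establish its size locally.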